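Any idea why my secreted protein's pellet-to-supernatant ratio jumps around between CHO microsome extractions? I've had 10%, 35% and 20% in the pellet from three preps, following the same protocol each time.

My best bet is variable trapping of soluble protein in vesicles that haven't fully opened, assuming this is a carbonate extraction. Reprobe all three preps for a soluble luminal marker such as PDI.

1. If PDI tracks your protein, suspect incomplete opening first. Use fresh 0.1 M sodium carbonate, pH 11.5, with membranes at a fixed concentration below 1 mg/ml protein. Disperse thoroughly, leave for 30 minutes on ice and extract twice.
2. If both still vary, suspect leftover supernatant or uneven recovery. Drain and rinse pellets, and check that pellet plus supernatant matches the input, especially after TCA precipitation.
3. If only your protein varies, it may be aggregating in the ER. Harvest at matched density and expression time, and check whether it still pellets in 1% Triton.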